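Dear student,

RNA on an antibody-coated bead can survive both washing and nuclease. People who hold vesicles on these beads and pulse RNA into them therefore find signal even without a pulse, which hides real loading. Blocking the beads with carrier RNA beforehand lowers this background. Even a mere holder can collect cargo, which brings me to your plan.

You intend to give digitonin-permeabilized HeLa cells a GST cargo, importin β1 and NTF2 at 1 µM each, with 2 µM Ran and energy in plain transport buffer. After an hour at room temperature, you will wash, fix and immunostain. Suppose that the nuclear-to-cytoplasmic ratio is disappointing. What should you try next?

Your destination is also surrounded by scaffolding, where many slight interactions can make a molecule hard to rinse away. Think of nuclei as the vesicles and cytoplasmic remnants as the beads. Cargo lodged on the remnants pulls the ratio down, and you might blame perfectly good importin.

Here the additive to try is 0.01% Triton X-100, accurately diluted from an intermediate stock into the transport mix. It lowers background a little more than 1% BSA, and nuclei still concentrate cargo and shut out antibodies. The benefit is known only qualitatively, so compare both against your plain buffer. Then stain for nuclear PARP after the full hour, leaving out the usual permeabilization. You should see nothing at 0.01%, and clear staining at 0.25%. If so, and the cytoplasm is cleaner, keep the Triton.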